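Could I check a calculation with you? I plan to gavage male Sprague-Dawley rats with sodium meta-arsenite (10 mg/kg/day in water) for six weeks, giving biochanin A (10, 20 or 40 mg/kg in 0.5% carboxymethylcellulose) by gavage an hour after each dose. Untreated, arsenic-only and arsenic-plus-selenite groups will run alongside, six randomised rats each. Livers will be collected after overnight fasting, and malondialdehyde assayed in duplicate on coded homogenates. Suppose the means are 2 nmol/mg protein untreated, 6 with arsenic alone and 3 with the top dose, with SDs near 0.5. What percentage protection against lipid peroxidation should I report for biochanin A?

The calculation depends on what you count as full protection. Arsenic raises malondialdehyde from 2 to 6 nmol/mg, so there are 4 units of damage to prevent, and the top dose removes 3. Dividing by 6 instead would count normal background peroxidation as arsenic injury.

That subtraction assumes the treated and arsenic-only rats differ only in biochanin A. As described, the treated rats also get carboxymethylcellulose and a second daily gavage, whose effects would not cancel. Could six weeks of vehicle account for the benefit? At a typical 5 mL/kg, they would receive roughly 25 mg/kg/day of an essentially unabsorbed polymer. It arrives an hour after the arsenite, when absorption is well under way, and as a polyanion it has little capacity to bind arsenite. It would need to lower liver malondialdehyde by a whole unit to bring the compound's share down to 50%, which is implausible at that dose. Extra handling would, if anything, work slightly against protection. Giving the comparison groups vehicle is still tidy, and your dose series already holds it constant.

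I also considered whether biochanin A carried into the homogenate could suppress peroxidation during the assay, in the treated samples alone. It is rapidly conjugated, and after an overnight fast and dilution of the tissue, too little free compound should remain to explain a halving. A shared assay background or proportional calibration error does cancel in this ratio of differences.

Report 75% protection at 40 mg/kg, calculated as 100 × (6 − 3)/(6 − 2), and define it as prevention of the arsenic-induced rise in malondialdehyde. With six rats per group and SDs near 0.5, a rough 95% confidence interval is 60 to 90%. You can also say that malondialdehyde was 50% lower than with arsenic alone, provided you label that separately.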